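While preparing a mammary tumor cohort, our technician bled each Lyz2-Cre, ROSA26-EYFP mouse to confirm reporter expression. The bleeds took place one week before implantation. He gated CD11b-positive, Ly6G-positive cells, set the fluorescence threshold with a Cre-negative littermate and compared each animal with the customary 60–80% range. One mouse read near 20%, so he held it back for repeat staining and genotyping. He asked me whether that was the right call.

The timing of the bleed settles this, because a week before implantation these were samples of healthy blood. The customary range applies, and he was right to question the outlier.

A reading near 20% could be unremarkable for neutrophils taken from inside a mammary tumor. There, even homozygous Cre may leave most neutrophils and about half of monocytes, macrophages and CD11b+ dendritic cells unlabeled, despite better labeling of lung neutrophils and almost complete labeling of alveolar macrophages. That pattern is inconsistent across labs and needs checking with an endpoint pilot whenever tumor cells are to be analyzed. It cannot explain a low value in a mouse that has no tumor.

He should continue with the normal follow-up. He can stain a fresh sample alongside a known positive and a Cre-negative control, gate neutrophils as before, and divide the EYFP-positive count by the total neutrophil count. He should also repeat the Cre and reporter genotyping. The mice within range can proceed to implantation while this one waits for its results.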